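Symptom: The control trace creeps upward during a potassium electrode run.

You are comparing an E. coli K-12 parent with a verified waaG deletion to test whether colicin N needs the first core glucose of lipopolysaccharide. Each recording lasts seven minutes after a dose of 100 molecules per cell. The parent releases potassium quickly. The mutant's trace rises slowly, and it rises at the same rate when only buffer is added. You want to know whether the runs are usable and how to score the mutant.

The likely cause is ordinary baseline drift, and the runs can be analysed as usual.

A supposedly receptor-free strain can truly respond when its deletion affects precursor supply. A galU mutant, for example, responds almost like the parent, plausibly because it retains enough receptor for a low dose. That would call for comparison with the matching transferase deletion and examination of the lipopolysaccharide. Your strain already lacks the transferase, and its slope does not depend on colicin, so neither measure is needed.

Use the following routine.

1. Confirm that each run contained about five billion washed, mid-log cells in 6 ml at 37°C. Avoid high salt, since 300 mM NaCl blocks colicin N binding to lipopolysaccharide in vitro.
2. Check the dose. Moles equal molecules per cell multiplied by cell number and divided by Avogadro's number, which gives about 0.83 pmol here.
3. Give the cells about five minutes to take potassium back up. Make the addition a minute after the baseline settles, and take a reading every five seconds.
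4. Pair every treated sample with a buffer-only sample from the same culture.
5. Set both traces to zero at the moment of addition, and subtract the buffer-only trace from the treated one.
6. Fit the initial slope of the corrected trace, and divide the mutant's value by the parent's.
7. Base the score on three or more independent runs. If treated and untreated mutant traces continue to agree, record the strain as a non-responder.

You can then report that rapid efflux depends on the core that WaaG builds, beginning with the first glucose. State the dose and recording time with the result. A flat corrected trace does not promise normal growth, and treated waaG cultures can stall for a few hours before recovering. That does not disqualify the strain as a control for these short recordings.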